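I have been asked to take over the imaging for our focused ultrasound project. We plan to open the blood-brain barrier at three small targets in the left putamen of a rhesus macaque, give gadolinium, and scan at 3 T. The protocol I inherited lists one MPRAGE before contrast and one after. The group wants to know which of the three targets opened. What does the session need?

A blank target on MPRAGE could still be open. Leakage in macaque deep gray matter can be barely visible there yet form distinct foci on T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo. Perhaps darkening flowing blood helps, or perhaps SPACE responds more to faint leakage. Labs get differing results, so I need my own check. I'll run both after contrast for two to four sessions, with SPACE at TR 700 ms and TE 6.4 ms, matching resolution and alternating order. I'll switch only if SPACE shows the targets better in both orders.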